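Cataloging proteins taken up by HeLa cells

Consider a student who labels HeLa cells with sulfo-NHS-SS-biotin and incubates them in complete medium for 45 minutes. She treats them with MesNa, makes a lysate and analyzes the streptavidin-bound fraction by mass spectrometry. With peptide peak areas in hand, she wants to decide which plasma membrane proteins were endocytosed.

Incomplete stripping lets surface proteins pose as cargo. She should measure the labeled fraction remaining in never-warmed, stripped cells (r) and background-corrected uptake (f). Contamination equals r(1 − f) / [f + r(1 − f)]. Where this is appreciable, she should repeat the experiment, masking intact, stripped, quenched cells with cold free streptavidin (25–50 µg/mL, 30 minutes) and washing thoroughly before lysis. An identically prepared, never-warmed control is then subtracted from each peptide. Outcomes differ among laboratories, so she must confirm that masking removes surface staining while sparing internal staining.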